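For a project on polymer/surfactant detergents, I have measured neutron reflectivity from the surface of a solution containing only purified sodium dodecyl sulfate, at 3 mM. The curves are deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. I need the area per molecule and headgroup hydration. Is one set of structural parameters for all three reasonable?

It is. Sharing can fail when a polyelectrolyte and surfactant form extended structures under the monolayer, whose coverage may change with isotopic composition. Your solution contains no polymer and is below the critical micelle concentration, so you have a simple monolayer and ordinary co-refinement applies.

Use a chain layer above a hydrated headgroup layer. Calculate each scattering length density as Σφᵢρᵢ, weighting the component values ρᵢ by their volume fractions φᵢ. Share thicknesses, fractions and roughness across the curves, changing only the isotopic scattering length densities and the backgrounds. Require equal molar amounts of chains and headgroups, fit everything together and inspect the residuals.

Obtain the excess from Γ = Σφd/(N_A V), with surfactant fraction φ, layer thickness d, Avogadro's number N_A and molecular volume V. It should match the air-contrast-matched result at Q = 0.01–0.03 Å⁻¹ and lie below the full-monolayer value of about 4.2 μmol/m². The area per molecule is 1/(N_A Γ), and the water fraction of the headgroup layer gives the hydration.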